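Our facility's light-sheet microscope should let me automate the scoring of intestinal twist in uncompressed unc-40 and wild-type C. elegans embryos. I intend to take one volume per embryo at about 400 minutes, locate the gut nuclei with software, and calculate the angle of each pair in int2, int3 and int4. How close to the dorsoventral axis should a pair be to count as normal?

No nuclear angle guarantees normal rotation. Defective unc-40 rings can have dorsal and ventral nuclei, in a proportion still to be determined, and changing microscopes won't alter that.

Add a membrane label, reslice transversely, and score whether each ring's cells are centred on the dorsal and ventral midlines. Check that most stage-matched wild-type embryos pass for all three rings. Because mutant int2 usually turns backwards when it turns fully, also record low-intensity movies starting before rotation. Build your software around cell boundaries, with direction as a separate output.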